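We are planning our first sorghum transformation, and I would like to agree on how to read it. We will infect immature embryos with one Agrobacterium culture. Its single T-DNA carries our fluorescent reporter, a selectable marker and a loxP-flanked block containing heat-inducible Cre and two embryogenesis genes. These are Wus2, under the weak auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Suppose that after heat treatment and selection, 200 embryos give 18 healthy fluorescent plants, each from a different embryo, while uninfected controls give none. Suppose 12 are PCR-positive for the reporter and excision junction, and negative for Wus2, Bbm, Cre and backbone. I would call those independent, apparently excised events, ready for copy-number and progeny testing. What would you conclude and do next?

I picture the T-DNA entering a scutellum cell, where Wus2 and Bbm start a somatic embryo. Heat then induces Cre, which removes itself and both genes, leaving the reporter, the marker and a new junction. The twelve plants match that outcome, so I am looking for other routes to the same pattern.

I know that Wus2 protein can move between cells and stimulate neighbours that never received DNA. Those could regenerate and would naturally lack Wus2, Bbm and Cre. But they would also lack the reporter and junction, and should struggle under selection. Simple escapes therefore do not explain these plants.

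Could lingering Agrobacterium supply the bands, perhaps after leaky Cre expression recombined its plasmid? That plasmid would still carry backbone, which is absent here. Unintegrated T-DNA is also unlikely to keep a regenerated plant fluorescent after so many divisions. Failed PCR is a poor explanation for the negatives, because the same samples give two positive products, including one that directly reports recombination.

Next I consider what survives heating. Excision could occur in only some cells, or in only one of several copies. A retained block in the sampled tissue should give Wus2, Bbm or Cre bands, as may be happening among the other six plants. An unsampled sector could still retain it, or be untransformed, and Cre could have collapsed a tandem insertion into something simpler. Those are real possibilities, but the word apparently allows for them, and copy-number and progeny testing are the right ways to examine them. Healthy growth fits loss of the embryogenesis genes, though fertility remains to be seen.

Finally, could I be counting one event twice? Each plant came from a different embryo, so sharing a bacterial culture does not make them clones.

I am confident in the proposed reading: twelve independent, apparently excised events, representing 6% of the infected embryos and two thirds of the regenerants. I would take those twelve into copy-number analysis, grow them to seed and test their progeny as planned, with nothing added.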